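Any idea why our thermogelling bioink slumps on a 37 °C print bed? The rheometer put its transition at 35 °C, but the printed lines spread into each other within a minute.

My best bet is that the ink isn't reaching 35 °C quickly enough, if at all. A bed set to 37 °C can leave the top of a dish several degrees cooler, and the filament also loses heat to room air and evaporation. With only two degrees of margin, it spreads before it sets.

The next possibility is that it gets warm but is still too weak. If 35 °C was the first rise in G′, the ink may still be liquid there. Even the G′ and G″ crossover only roughly marks the beginning of a gel, and holding a line usually takes a G′ of at least a few hundred pascals. Gelling may also take minutes, especially with collagen or chitosan, which a slow ramp disguises. Finally, check that you measured the ink as printed, since adding cell suspension dilutes it and can raise the transition.

To tell these apart, tape a fine thermocouple to the actual printing surface. Then extrude a few lines of cell-free ink onto a dish whose surface measures 40 to 42 °C, and cover it. If they hold, concentrate on heat delivery. Use prewarmed glass-bottomed dishes in direct contact with metal, as the rim on plastic dishes leaves an air gap. Enclose and humidify the print area, and raise the setpoint until the surface really reads 37 °C. Slow the print, pause 30 to 60 seconds between layers and, if the ink gels reversibly, hold the cartridge at 30 to 32 °C. Keep collagen and Matrigel inks cold.

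If the lines still spread, mimic printing on the rheometer. Shear at about 100 s⁻¹ for 10 seconds at cartridge temperature, jump to 37 °C and follow G′ at 1% strain and 1 Hz. A low plateau calls for more polymer, aiming for a transition near 30 °C. A slow rise calls for a thickener with a yield stress, such as nanocellulose. If the formulation has to stay as it is, print into a support bath that survives 37 °C, such as an agarose fluid gel.

If the 35 °C came from a fast ramp in a cup and bob, it could also be too low, possibly because the sensor trailed the ink. Only some setups do this, so check at 0.5 and 0.2 °C/min before reformulating.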